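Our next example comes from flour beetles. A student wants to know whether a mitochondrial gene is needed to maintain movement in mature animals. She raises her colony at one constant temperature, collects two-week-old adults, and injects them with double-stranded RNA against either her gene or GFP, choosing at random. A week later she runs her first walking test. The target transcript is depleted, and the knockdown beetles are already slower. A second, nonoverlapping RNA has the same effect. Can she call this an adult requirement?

An adult's performance reflects any knockdown it suffered while developing. That causes trouble with inherited hairpins: in flies reared at 25°C, trimethoprim-stabilized Gal80-DD restrains nSyb-Gal4 only partly, so we combine the drug with rearing at 18°C. But look at when these beetles received their RNA. It arrived through a needle, after they had grown up, so there was nothing to leak during development. She can keep her rearing conditions, compare walking speeds with the GFP-injected controls, and report that adults need this gene to move normally.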